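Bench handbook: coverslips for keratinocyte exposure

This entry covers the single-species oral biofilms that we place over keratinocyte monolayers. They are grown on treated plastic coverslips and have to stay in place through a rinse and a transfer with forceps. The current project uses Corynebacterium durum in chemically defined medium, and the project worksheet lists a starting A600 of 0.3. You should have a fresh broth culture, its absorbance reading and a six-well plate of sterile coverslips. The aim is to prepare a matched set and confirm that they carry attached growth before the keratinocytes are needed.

Seed at 0.3, as the worksheet says. You may know that Porphyromonas gingivalis, grown alone for several days on bare coverslips, is started at 0.01 because heavier inocula appear to give poorer films. That advice rests on thin evidence and concerns that organism. C. durum forms biofilms from 0.3 in defined medium, so the usual preparation applies.

1. Pellet the culture, wash it once in PBS and resuspend it in defined medium. Washing keeps spent broth from changing the conditions in the wells.
2. Mix thoroughly and read the A600 again. Some cells are lost during washing, and clumps make the reading unreliable.
3. Multiply the final volume by 0.3 and divide by the stock A600 to find the volume of stock. For 20 mL from a stock at 2.0, combine 3 mL of stock with 17 mL of medium. A shared suspension gives every coverslip the same start.
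4. Dispense equal volumes over the coverslips, leaving one well with sterile medium. That well reveals contamination and shows how much dye the plastic itself holds.
5. Incubate under the project's usual atmosphere and schedule. Keep these constant between batches, since both affect biomass.
6. Rinse each coverslip once, gently, in PBS. This removes loose cells that would otherwise fall onto the keratinocytes.
7. Stain a spare seeded coverslip and the blank with crystal violet, then subtract the blank reading. Retained stain measures attached material, which cloudiness in the well cannot show.
8. If the spare is clearly stained above background, transfer the remaining coverslips promptly so that they do not dry out.

Record the starting density with each batch so that later exposures can be matched to it.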